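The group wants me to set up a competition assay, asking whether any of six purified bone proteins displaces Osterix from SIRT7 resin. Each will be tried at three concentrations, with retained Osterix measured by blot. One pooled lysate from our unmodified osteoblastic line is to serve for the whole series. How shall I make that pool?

Displacement needs decent binding to start from, and mine depends on an enzyme recognising something that living cells have had every chance to process. Once the chemical handle is removed, recognition often weakens, however much protein remains.

That is probably why ordinary osteoblast lysate yields so little Osterix on SIRT7: the cells' sirtuins get to it first. I could approve the pool on its input band, then spend all six proteins trying to diminish a signal that is barely there. Real competitors would go unnoticed.

The acylated form has to accumulate before harvest, since nothing I add to inhibit the lysate will regenerate it. Most dishes will get 24 hours in 10 mM nicotinamide, and a matched few will get vehicle. I'll pool the sets separately, leave out NAD⁺, and confirm better capture per unit of input from treated cells, above tag-only resin, before adding any competitor.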